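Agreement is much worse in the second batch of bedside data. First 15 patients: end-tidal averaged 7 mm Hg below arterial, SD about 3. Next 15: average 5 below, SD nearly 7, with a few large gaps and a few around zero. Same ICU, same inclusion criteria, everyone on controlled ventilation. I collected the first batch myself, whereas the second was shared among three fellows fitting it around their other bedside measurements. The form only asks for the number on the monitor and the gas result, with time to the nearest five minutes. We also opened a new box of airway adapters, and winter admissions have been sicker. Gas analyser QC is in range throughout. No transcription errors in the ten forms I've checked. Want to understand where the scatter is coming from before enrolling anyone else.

My best bet is the timing of the readings, especially if the fellows' other measurements include ventilator holds. During an inspiratory hold, alveolar gas mixes and moves towards venous PCO2. After about ten seconds, a long exhalation can read at or slightly above arterial, even in injured lungs, which would explain your near-zero gaps. Brief holds probably do less. Suctioning, disconnection or a setting change between reading and gas could produce the large gaps. Five-minute timestamps would hide all of this.

Sicker lungs come next, since dead space and low cardiac output widen the gap, but they explain the near-zero values poorly. Leaky or poorly zeroed adapters are less likely because they usually read low. Air bubbles in the syringe can also shrink the gap.

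Ask each fellow separately to show you exactly what they did, and in what order. Then plot the gaps by operator, adapter box and P/F ratio, and pull any stored monitor trends for the outliers. In a few ventilated patients, watch end-tidal before and after the fellows' usual routine, especially the first breath after any hold, then compare old and new adapters if you have both.

When you restart, require ten minutes of undisturbed ventilation, average end-tidal over the minute of the draw, and do any manoeuvres afterwards. Add operator, exact times, plateau shape and last intervention to the form. If the scatter persists and tracks severity, it is probably real and belongs in your limits of agreement. Keep the second batch and report it separately as well as pooled.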